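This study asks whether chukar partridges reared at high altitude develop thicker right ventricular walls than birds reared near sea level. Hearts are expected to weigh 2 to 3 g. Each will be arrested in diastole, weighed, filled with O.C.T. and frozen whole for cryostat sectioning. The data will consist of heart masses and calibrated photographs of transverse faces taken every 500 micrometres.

Each ventricle will receive half its predicted stroke volume, where stroke volume in millilitres is 0.175 × M^1.05 and M is heart mass in grams. The dose is therefore 0.18 mL at 2 g and 0.28 mL at 3 g. Any surplus will be withdrawn.

Lifelike filling is unsuitable because even a single stroke volume can rupture the right wall as it freezes, probably through expansion of the medium. That would destroy our primary outcome.

Because the best fraction is unknown, spare hearts will be frozen and cut beforehand. Tearing will prompt a smaller fraction, and collapse will prompt a leak check. Both altitude groups will then receive the same fraction.

Hearts will be aligned on their long axes, and torn specimens will be excluded. We will average ten readings per free wall in each of the two most apical consecutive sections showing the muscular right atrioventricular valve. Groups will be compared on thickness divided by 2 × √(A/π), where A is total section area. This index is comparative only.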